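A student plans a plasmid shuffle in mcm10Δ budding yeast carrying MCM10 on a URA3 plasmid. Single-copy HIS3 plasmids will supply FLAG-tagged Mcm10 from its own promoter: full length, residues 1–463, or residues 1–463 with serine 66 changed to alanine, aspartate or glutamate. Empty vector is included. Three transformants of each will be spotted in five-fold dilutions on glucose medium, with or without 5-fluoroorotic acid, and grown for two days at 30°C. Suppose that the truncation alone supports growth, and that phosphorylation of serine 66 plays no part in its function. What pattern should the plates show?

Growth on 5-fluoroorotic acid requires a cell to have lost the URA3 plasmid and to survive on the HIS3 construct. A centromeric plasmid is lost at roughly one to a few percent per division, so transformants grown with uracil available should contain several percent or more of resistant cells. A first spot of about 10,000 cells would contain hundreds, enough to show growth over three or four five-fold dilutions. Spontaneous ura3 mutants, at very roughly one in 100,000 cells or fewer, would give only stray colonies.

Timing is also adequate. At two to three hours per doubling, two days allows roughly 16 to 24 generations, enough for visible spots. Inherited wild-type Mcm10 halves with each division and falls about thirty-fold in five, so it cannot carry the empty-vector cells that far.

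The remaining concern is that a substitution might destabilize the truncated protein, stopping growth for reasons unrelated to phosphorylation. However, serine 66 lies in the largely flexible N-terminal region, well outside the folded DNA-binding core and about 400 residues from the truncation. A single change there would probably need to reduce protein levels severalfold to prevent growth, which is unlikely. A FLAG blot would become important if a mutant unexpectedly failed.

Without 5-fluoroorotic acid, all six strains should therefore grow similarly, because wild-type MCM10 is still available. With it, the empty vector should give no growth beyond rare colonies, while full length, 1–463 and the S66A, S66D and S66E derivatives should all grow, probably fading one or two dilutions earlier than on the control plate. The three substitutions should match the unmodified truncation in all three transformants, sharing any mild growth defect it has relative to full length.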